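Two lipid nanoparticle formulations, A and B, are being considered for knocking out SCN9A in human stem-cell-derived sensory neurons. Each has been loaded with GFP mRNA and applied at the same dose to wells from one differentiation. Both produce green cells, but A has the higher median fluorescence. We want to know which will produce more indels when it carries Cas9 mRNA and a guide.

Write fluorescence as F = kg, where g is functional GFP mRNA delivered and k is a shared constant. Write editing as E = h(c), where c is the Cas9 and guide complex formed within a cell and h rises toward a plateau.

Define r = c/g. Then E = h(rF/k).

If A and B shared r, higher F could never mean lower E, however strongly h saturated. But c depends on a long transcript and a small guide, which each formulation might package, protect or release differently from GFP mRNA. Below the plateau, B wins whenever r(B)/r(A) exceeds F(A)/F(B). This can happen despite a severalfold brightness gap, although its frequency and cause are unsettled.

Fluorescence does not determine r, so E must be measured. Load both formulations with Cas9 mRNA and the same modified guide, 1:1 by mass. Treat at least three wells each with 125 ng total RNA per 20,000 cells in 100 µL, adding a lower dose to escape the plateau. Sequence at two weeks and calculate mean E(B)/mean E(A) per dose. Given comparable viability, a ratio above one favors B, provided it exceeds batch variation and persists with fresh particles and neurons.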